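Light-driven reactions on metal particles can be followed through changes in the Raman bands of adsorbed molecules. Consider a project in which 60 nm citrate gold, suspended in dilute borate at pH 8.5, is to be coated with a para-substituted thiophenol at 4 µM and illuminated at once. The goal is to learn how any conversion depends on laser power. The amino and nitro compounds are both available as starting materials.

A rate can describe separate, suspended particles only if coating leaves them that way. On this gold, electron-donating amino, hydroxy and methoxy groups cause aggregation, their polarity notwithstanding. The resulting signal changes could be mistaken for photochemistry. Select first by the Hammett constant σp: above about −0.2, fresh coatings leave the colloid dispersed, with nitro, cyano and trifluoromethyl the default choices. Only then look for a convenient band. For this project, reject amino (−0.66), coat with nitro (0.78) and monitor its 1336 cm⁻¹ band at each laser power.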